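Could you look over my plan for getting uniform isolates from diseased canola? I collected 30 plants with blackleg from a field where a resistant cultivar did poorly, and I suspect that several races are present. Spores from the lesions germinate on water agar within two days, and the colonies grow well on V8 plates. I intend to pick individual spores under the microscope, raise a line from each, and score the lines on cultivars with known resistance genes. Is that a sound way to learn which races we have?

Go ahead with single spores, taking several isolates from across the field. That approach becomes a problem with clubroot, whose pathogen grows only in living hosts and seldom establishes from one spore. There you would start with all the spores in one intact, washed root cell, which usually give a nearly pure isolate, and then verify it. Your spores germinate and grow on agar, so you have no such barrier to overcome. Spread a dilute suspension, transfer well-separated germinating spores to fresh plates, and score each resulting line separately.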